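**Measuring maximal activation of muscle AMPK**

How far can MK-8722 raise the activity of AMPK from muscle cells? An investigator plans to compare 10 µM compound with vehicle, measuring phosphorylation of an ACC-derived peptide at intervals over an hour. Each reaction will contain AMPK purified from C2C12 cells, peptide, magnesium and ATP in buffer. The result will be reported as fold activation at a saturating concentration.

The usual approach is to add a generous dose, and its flaw appears in living cells. An hour of 10 µM MK-8722 lowers respiration in serum-free C2C12 cultures, so effects of impaired mitochondria can be mistaken for those of direct activation. Here, however, the cells are only the source of a purified enzyme. The tubes contain no mitochondria, and the investigator supplies the ATP. A high concentration is therefore appropriate, and is just what a measurement of maximal activation calls for.

Prepare replicate reactions with 10 µM MK-8722 or an equal amount of DMSO, and include blanks without enzyme. Keep the enzyme, peptide, magnesium and ATP concentrations the same in both groups. Start the reactions with ATP and sample at the planned intervals. Subtract the blanks, then fit a slope to the linear portion of each time course, since substrate depletion would understate the faster rate. Divide the rate with compound by the rate with vehicle, and report that ratio as the fold activation at 10 µM.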